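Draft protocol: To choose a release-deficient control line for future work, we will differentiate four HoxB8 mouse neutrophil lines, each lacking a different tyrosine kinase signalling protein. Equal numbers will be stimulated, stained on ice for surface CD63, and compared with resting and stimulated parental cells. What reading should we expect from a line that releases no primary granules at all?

Comments: The draft lets one membrane protein stand for one compartment, in cells whose traffic has been altered. Markers are often shared, and whatever else carries them gets credited to the intended target. Fly geneticists meet this with VGAT-Gal4, a tool meant for GABA-releasing neurons that also acts in insulin-producing cells.

CD63 likewise travels on vesicles other than primary granules. That is probably why one disruption of signalling can abolish stimulated myeloperoxidase (MPO) release yet leave about half the stimulated CD63 signal, although the two readouts agree for another signalling defect. With so little evidence, I can't predict your reading, and you could discard your best control as leaky. These knockouts can also have less CD63 at rest, which a parental baseline would score as inhibition.

Choose the line by released cargo, as follows.

1. Plate unstimulated and stimulated wells for every line.
2. Chill, spin and assay the supernatants by MPO ELISA, initially at 1:30 to 1:50.
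3. Stain the pellets for CD63 and viability, since dead cells leak MPO.
4. Divide each line's rise over its own baseline by the parental rise, and select the healthy line with the smallest MPO response across at least three experiments.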